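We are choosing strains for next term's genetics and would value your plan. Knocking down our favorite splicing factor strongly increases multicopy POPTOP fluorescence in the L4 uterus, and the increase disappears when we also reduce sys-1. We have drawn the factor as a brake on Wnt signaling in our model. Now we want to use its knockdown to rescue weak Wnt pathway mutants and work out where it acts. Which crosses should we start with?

Most people would begin with weak loss-of-signaling alleles and look for suppression. That assumes you have a brake, which your data cannot establish. Uterine POPTOP can increase along with nuclear POP-1, and removing the activator LIT-1 boosts it two- to threefold. Dependence on SYS-1 does not show that natural targets rise too.

Make your first crosses to GFP::POP-1, LIT-1::GFP and a seam marker. After knockdown, look in the uterus for extra nuclear POP-1 and reduced LIT-1. Treat mothers, diluting the RNAi if it is lethal, and compare their offspring's seam counts with the normal 16 per side. Interpret the two together, since the seam reflects the gonad only indirectly.

Extra nuclear POP-1 with fewer seam cells suggests that your factor helps signaling, so plan enhancement tests. Extra seam cells with reduced nuclear POP-1 would justify trying suppression. Otherwise, leave its role open.

Experience with this reporter varies among labs, so also verify the brightening yourself in temperature-sensitive lit-1 animals warmed for their final day.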